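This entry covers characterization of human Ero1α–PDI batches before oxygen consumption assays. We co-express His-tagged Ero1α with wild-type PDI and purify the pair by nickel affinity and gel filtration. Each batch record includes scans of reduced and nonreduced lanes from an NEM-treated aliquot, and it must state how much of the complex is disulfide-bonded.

Wild-type PDI retains its resolving cysteine, Cys400, which apparently escapes NEM while buried and cleaves the intermolecular bond during denaturation.

1. Determine the partners' molar ratio from reduced lanes, because this measurement does not depend on bond survival.
2. Record nonreduced linkage as a lower bound, because most can vanish regardless of NEM dose or time.
3. Process a C400A complex alongside. A much stronger linked band at the same position implicates Cys400.
4. Enter all three values, because the mutant can stabilize transient bonds and overstate native linkage.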